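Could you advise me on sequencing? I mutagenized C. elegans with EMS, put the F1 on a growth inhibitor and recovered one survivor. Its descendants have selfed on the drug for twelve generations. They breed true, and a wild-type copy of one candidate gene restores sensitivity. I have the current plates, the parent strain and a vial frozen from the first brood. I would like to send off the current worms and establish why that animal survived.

Sequence the first-brood vial alongside the parent, with minimal regrowth. Keep heterozygous calls, including those in essential genes and those well below half the reads.

Rescue suggests a recessive loss of function, yet your F1 was presumably heterozygous. It may have survived by being heterozygous for two interacting mutations. Once one became homozygous and sufficed, a partner with lethal or sterile homozygotes could disappear, leaving a true-breeding, rescuable line.

How often this happens is unknown, so recreate your allele. If its heterozygotes fail at the original dose, test candidate double heterozygotes against each single heterozygote.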